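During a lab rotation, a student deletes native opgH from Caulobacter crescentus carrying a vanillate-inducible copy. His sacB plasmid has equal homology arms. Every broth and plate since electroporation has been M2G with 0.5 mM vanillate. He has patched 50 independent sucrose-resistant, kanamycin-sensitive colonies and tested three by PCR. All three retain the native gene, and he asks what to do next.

1. The usual move is to screen more colonies. When is that a poor strategy?

It fails when the construction conditions keep the mutant from being recovered. This can happen to OpgH depletion strains in PYE, possibly because of its low osmolarity, even though established strains grow well there with inducer. The answer then is to rebuild in M2G with inducer.

2. Does that concern apply to this student?

No. His cells have been in M2G with vanillate throughout construction. His result is also unremarkable: if half the colonies carry the deletion, three misses occur with probability 0.5^3, or one time in eight. He has no reason to start over.

3. How should he proceed?

He should simply continue screening, bringing the total to about 24 with primers outside the homology arms. One half is only the theoretical frequency, but this sample will very probably contain a deletion even if the true share is one quarter. He should then restreak a positive clone on the same medium and confirm inducer dependence by spot dilution and microscopy.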